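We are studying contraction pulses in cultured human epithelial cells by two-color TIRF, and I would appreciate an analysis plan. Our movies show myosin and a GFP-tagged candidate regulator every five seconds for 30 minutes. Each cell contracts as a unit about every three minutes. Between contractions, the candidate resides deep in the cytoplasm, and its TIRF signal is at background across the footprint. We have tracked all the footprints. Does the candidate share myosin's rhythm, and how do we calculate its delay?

The telling detail is that your candidate is absent from the illuminated layer between contractions. Whatever appears during a pulse must arrive from deeper in the cell, so the mean over each footprint is a suitable measurement.

Cell averages mislead when a protein already in the imaged plane gathers at one spot at the expense of its surroundings. Myosin phosphatase does this at the base of fly follicle cells, where it has to be measured in a small region on the myosin patch. Your candidate has no resting surface pool to rearrange, and its arrival adds to the total. Go ahead with the outlines you have.

1. Extract the mean of each channel within each footprint at every frame, and subtract the background measured outside the cells.
2. Correct both traces for bleaching, then divide each by its own time average.
3. Autocorrelate each trace and read its period from the first peak after zero lag. Your movies span about ten cycles, so a shared rhythm should appear near three minutes in both channels.
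4. Calculate C(τ) = corr[myosin(t), candidate(t + τ)] and locate the peak within half a period of zero. A positive τ means that the candidate arrives after myosin.
5. Convert that delay to phase by multiplying it by 360° and dividing by the period.
6. Report the values and their spread across cells, treating delays shorter than your five-second frame interval cautiously.

Because TIRF brightness depends strongly on distance from the glass, run an inert fluorophore through the same analysis to see whether contraction or focus changes produce a rhythm on their own. Also stain the endogenous candidate in cells fixed at different stages of contraction to confirm that it behaves like the fusion. If those controls are satisfactory, report the footprint delays as your answer.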